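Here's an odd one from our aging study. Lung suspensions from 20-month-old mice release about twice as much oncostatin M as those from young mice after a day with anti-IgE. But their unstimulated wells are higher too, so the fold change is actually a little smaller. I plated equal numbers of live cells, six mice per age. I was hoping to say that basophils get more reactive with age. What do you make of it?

I wouldn't claim greater reactivity yet. Old lung suspensions release more oncostatin M, but with a higher baseline and slightly smaller fold change, my best bet is that they contain more producing cells. Equal live cell numbers don't mean equal basophil numbers, and macrophages and neutrophils also make oncostatin M.

First, subtract each mouse's unstimulated value from its stimulated value. Your numbers imply a larger induced amount in old mice, which is worth reporting alongside the fold change. Test the age by stimulation interaction on log values, accounting for pairing within mice, since that small drop in fold change may be noise.

Next time, count basophils, mast cells, neutrophils and macrophages in each suspension. Try collecting at three hours, since spontaneous release builds up over a day and can shrink the fold change. The best timing may differ in your hands, so check it against 24-hour wells. Measure surface IgE too, because different loading could change the anti-IgE response. Then sort basophils, avoiding IgE and Fc epsilon receptor antibodies that can trigger them, and compare equal numbers across an anti-IgE titration, with isotype and ionomycin controls. Measure IL-4 alongside oncostatin M. More induced release per basophil, or a response at lower doses, would support your claim.

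If yields are too low, use intracellular IL-4 staining after four to six hours for reactivity, and basophil depletion to test their contribution to oncostatin M. For now, you can say that aged lung cells release more both at baseline and after anti-IgE.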